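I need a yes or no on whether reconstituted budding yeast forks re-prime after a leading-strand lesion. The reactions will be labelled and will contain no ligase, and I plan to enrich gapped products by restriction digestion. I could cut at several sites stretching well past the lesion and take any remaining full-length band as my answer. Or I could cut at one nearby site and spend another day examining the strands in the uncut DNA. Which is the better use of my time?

The nearby cut with strand analysis is better. Some lagging-strand daughters survive a cut 20 nt past the lesion, so resistance alone doesn't identify a re-primed molecule.

Three enzymes with sites out to about 85 nt would remove nearly all of that contamination and still leave restart strands, whether through distance or just more chances to cut. But I would lose any daughters with shorter gaps, and I still wouldn't have shown what a faint remaining band was made of. My question needs identity more than purity.

I'll trim off the other fork's arm near the origin, purify full-length DNA, make the near cut and finish with DpnI to remove unreplicated template. A native gel followed by a denaturing dimension will then distinguish Okazaki fragments from the stalled and restart strands of a re-primed daughter. If that pair appears, and disappears both on undamaged template and when I separately omit Mcm10, the answer is yes.

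I'll spend the extra day on the strands and save the farther sites for work that needs cleaner DNA.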